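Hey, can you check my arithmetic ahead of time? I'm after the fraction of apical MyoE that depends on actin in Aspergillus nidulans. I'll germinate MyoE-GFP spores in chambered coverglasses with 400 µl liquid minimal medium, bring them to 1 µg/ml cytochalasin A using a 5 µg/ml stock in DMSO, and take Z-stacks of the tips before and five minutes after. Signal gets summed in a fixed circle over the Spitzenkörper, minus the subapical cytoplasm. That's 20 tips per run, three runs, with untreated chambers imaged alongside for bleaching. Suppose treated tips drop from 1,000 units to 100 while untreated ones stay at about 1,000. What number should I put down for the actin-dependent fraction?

Your stock is only fivefold concentrated, so you'd add 100 µl to 400 µl and end up with 20% DMSO. That's nearly 3 M, enough to shock the hyphae osmotically, disturb membranes and halt tip growth, which could disperse the Spitzenkörper and its MyoE within five minutes without any drug. Untreated chambers won't reveal that.

The arithmetic gives (1,000 − 100)/1,000 = 90%, but you couldn't call that the actin-dependent fraction. Check whether the stock is really 5 mg/ml. If it isn't, make one at 1 mg/ml and predilute it in medium for 0.1% final DMSO, with matching solvent controls. If those hold steady and treated tips still fall to 100, put down 90%.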